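Dear colleague,

Flies fed trimethoprim at 25°C can climb poorly on their first adult day, even though the drug stabilises a repressor meant to postpone their gene knockdown. Repression is partial, so developmental injury passes for adult decline. Whatever we merely suppress may retain enough activity to matter, which brings me to your plan.

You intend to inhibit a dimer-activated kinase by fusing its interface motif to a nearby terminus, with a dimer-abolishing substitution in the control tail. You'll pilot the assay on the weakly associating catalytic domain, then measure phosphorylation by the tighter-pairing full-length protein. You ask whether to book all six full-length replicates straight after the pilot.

That schedule trusts a suppressed interaction to stay negligible, although more favourable conditions can expose it. Your substitution is the leaky repressor, and a tether beside an intact site magnifies the leak. Full-length protein may grip the tail harder, just as it does its partner, giving six replicates that falsely suggest fusion damage.

I only suspect this for your kinase. Still, a point-mutant tail can spare one form of caspase-9 and silence another, probably through residual binding. Make a scrambled tail now, with the same composition and linker but displaced contacts. Test the full-length constructs at equal concentrations in your final buffer, and book the replicates once the scramble matches unfused kinase.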